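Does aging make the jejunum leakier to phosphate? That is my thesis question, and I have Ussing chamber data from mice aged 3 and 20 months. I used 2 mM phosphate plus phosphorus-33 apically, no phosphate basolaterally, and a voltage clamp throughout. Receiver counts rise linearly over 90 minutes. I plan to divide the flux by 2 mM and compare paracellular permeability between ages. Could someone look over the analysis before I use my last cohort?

Spend that cohort on measuring both directions. Your present calculation gives apparent total permeability, so an age difference could reflect either junctions or transporters.

People often dismiss NaPi-IIb here because jejunum expresses little and its Km is only about 50 µM. However, a small, capped flux can still be most of the total when diffusion is smaller. Your clamp and linear counts are both compatible with active transport.

Take adjacent segments from each mouse. Run one as before for Jab. For Jba, give the other 2 mM phosphate and tracer basolaterally, with a phosphate-free apical bath. At zero voltage, passive fluxes should match. If they don't, calculate active flux as Jab − Jba and permeability as Jba/C, where C is 2,000 nmol/cm³, and compare each between ages. Your original estimate is inflated by Jab/Jba, a factor that may itself change with age.

With the remaining tissue, work through these checks.

1. Use roughly 0.1 mM to emphasize the carrier and 70 mM to emphasize diffusion. Ringer at pH 6 helps keep calcium phosphate dissolved.

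2. Refine those choices with Jab = Vmax·C/(Km + C) + P·C. Your directional difference at 2 mM is approximately Vmax, and flux becomes 90% passive near 9·Vmax/P. The crossover is not well established, so put a confidence interval on Jab/Jba at your chosen concentration for both ages.

3. Record dilution potentials with low-NaCl followed by high-phosphate perfusion, first on one side and then on the other. After liquid junction correction, use the Goldman–Hodgkin–Katz equation and tissue resistance to get absolute permeabilities.

4. Include ileum as a positive control. It should transport more than jejunum at 0.1 mM.

In the thesis, acknowledge that secretion or edge damage would make Jba overstate permeability, and that assigning asymmetry to NaPi-IIb needs inhibition or knockout. Don't infer the passive share in living mice from 70 mM, either. The lumen normally holds roughly 6–35 mM, and the higher load can introduce osmotic and electrical gradients.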